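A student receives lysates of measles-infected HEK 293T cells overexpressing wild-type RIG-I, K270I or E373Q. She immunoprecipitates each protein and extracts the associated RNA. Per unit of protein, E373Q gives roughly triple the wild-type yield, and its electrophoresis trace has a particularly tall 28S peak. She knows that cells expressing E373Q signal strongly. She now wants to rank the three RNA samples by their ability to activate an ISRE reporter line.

The tall 28S peak is the clue, because it suggests that E373Q, unable to hydrolyze ATP, is stranded on ribosomes.

**What ranking should she predict?** Wild-type and K270I RNA should be similarly stimulatory, with E373Q RNA near background. Predicting one-third activity treats host RNA as an addition to the viral cargo, when it apparently replaces that cargo. K270I has an ATP-binding defect and does not share this loss.

**Why is strong signaling by E373Q no reassurance?** The mutant responds to host RNA that the wild-type sensor in reporter cells ignores.

**How can she distinguish loss from dilution?** She should transfect 250 ng per well of a 24-well plate, subtract the background from control pulldowns, and obtain relative activity per mass from a wild-type titration. Multiplying by three gives about one for dilution and far less for loss. An undetectable signal supplies only an upper bound. Because replacement has not been shown directly, she should also quantify viral RNA in lysates and pulldowns, and mix samples to exclude inhibition.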